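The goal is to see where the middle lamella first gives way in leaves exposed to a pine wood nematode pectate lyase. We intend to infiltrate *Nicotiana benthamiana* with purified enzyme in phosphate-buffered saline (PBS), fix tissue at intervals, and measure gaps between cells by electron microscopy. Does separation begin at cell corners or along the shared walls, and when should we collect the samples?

The detail that stands out is the PBS, chosen before the enzyme's pH optimum is known. A nematode pectate lyase with an acidic optimum macerates this plant within five hours at pH 3.8, while in PBS it gives only faint yellowing after a week.

The design follows from that. A micrograph records the digestion that occurred before fixation. That digestion can depend heavily on the buffer. Intact walls after delivery in PBS therefore cannot show that the enzyme spares them, and a sampling schedule worked out in PBS could be wrong by days for another buffer.

So choose the buffer first. Follow cleavage of polygalacturonic acid at 235 nm, with 0.1 mM CaCl2, in acetate, Tris and glycine buffers covering pH 3.8 to 10. Dialyze the enzyme into phosphate-free buffer near the peak, and infiltrate at 0.3 to 0.5 mg/mL. Since buffer could disturb walls directly, fix a buffer-only patch at every time point. Watch a pilot leaf in the chosen buffer, and schedule fixation for the period before it visibly collapses.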